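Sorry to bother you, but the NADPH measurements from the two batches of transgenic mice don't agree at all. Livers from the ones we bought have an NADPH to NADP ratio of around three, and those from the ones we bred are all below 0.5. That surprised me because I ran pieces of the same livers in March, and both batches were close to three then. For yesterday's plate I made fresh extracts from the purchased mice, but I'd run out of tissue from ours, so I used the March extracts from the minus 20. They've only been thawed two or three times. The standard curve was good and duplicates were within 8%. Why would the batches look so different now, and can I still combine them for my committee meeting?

The NADPH in your March extracts has almost certainly degraded, so please don't combine yesterday's values. NADPH is lost during storage at minus 20 and with each thaw, and any that oxidises becomes NADP, pushing the ratio down further. Your good standards and duplicates show that the assay worked, but cannot show that the samples were intact.

Because all the bred samples were old and all the purchased ones fresh, yesterday's plate cannot separate mouse source from storage. The March run is the fair comparison, and it says the batches agree.

For the committee, I would do this:

- Present the March data, provided both batches were freshly extracted and handled alike. You can combine those if age, sex and treatment match, using different symbols for each source and including batch in the analysis.
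- Show yesterday's purchased samples separately, if useful, as evidence that fresh extracts reproduce the result.
- Record the stored extracts as excluded because of their storage history. Don't apply a correction factor, since losses vary between tubes.

For a quick check, compare the absolute amounts in each bred sample between March and yesterday. Lower NADPH with higher NADP indicates oxidation, while a lower total means there was breakdown too. If you still have March extracts from the purchased mice, run them beside fresh extracts of the same livers. I would expect their ratios to have collapsed as well.

If you need new measurements from the bred mice, you will need new livers, ideally from animals already due to be culled, with the comparison group collected at the same time of day and in the same feeding state. Snap freeze several pieces of about 20 to 30 mg per liver immediately and keep them at minus 80, so each repeat gets an unthawed piece. Extract cold, protect from light and assay both groups on one plate that day. None of that needs to be done before your meeting.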